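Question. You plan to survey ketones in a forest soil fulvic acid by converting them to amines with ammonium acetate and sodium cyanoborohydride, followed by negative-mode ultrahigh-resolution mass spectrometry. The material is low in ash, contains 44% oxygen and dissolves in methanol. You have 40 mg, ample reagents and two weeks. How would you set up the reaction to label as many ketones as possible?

Model answer. Asking for maximum product invites maximum forcing, yet many processes yield most at moderate drive, beyond which competing processes can take over. Peptide coatings that guide orderly enamel regrowth, for example, can look useless in concentrated mineral solution, probably because spontaneous precipitation swamps them.

Here the drive is reagent dose, and overshooting could make the soil seem ketone-poor. River organic matter gives about half as much nitrogen-containing signal at 50/10 ammonium/hydride equivalents per oxygen as at 10/2, for unknown reasons. Soil material may behave similarly, so I would locate its optimum.

Each 2 mg portion holds 0.055 mmol of oxygen. I would run replicates at 2/0.4, 10/2 and 50/10, with reagent-free controls, for 48 hours in anhydrous methanol under argon, and choose the dose where nitrogen-containing signal and extracted nitrogen both peak. For further conversion I would try a week at that dose, checking how much carbon is lost.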